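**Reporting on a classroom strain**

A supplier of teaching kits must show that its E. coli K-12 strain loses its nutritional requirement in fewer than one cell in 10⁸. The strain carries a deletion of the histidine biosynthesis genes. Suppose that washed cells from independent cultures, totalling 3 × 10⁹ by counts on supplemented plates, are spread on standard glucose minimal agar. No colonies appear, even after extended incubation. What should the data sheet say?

Writing "escape frequency: zero" would claim more than these plates can show. An empty plate sets an upper limit, which depends on the number of cells tested.

Before calculating it, consider whether an escapee could have formed a colony. Ordinary agar can undercount escape when a strain is starved of a cell-wall precursor, such as D-alanine or diaminopimelate, probably because escapees with weak walls burst. Such strains need parallel plating on a protective medium containing sucrose and magnesium. This strain requires histidine, which it uses to make protein. Its supply of wall precursors is intact, so the standard plates are appropriate.

Proceed with the usual calculation. Rare colonies follow approximately a Poisson distribution, and the chance of seeing none falls to 5% when the expected count is about three. The 95% upper bound is therefore

3 ÷ (3 × 10⁹) = 10⁻⁹ per viable cell.

This is tenfold below the limit, so the strain passes. The data sheet should state that no escape was detected and give the bound, medium, temperature and incubation time.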